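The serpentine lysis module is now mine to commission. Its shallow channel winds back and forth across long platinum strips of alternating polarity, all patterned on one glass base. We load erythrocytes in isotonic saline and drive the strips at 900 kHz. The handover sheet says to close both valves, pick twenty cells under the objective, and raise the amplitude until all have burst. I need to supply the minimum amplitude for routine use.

What will those twenty cells do once the valves close? The channel winds, but the electrodes are still coplanar strips in saline near 1 MHz. Negative dielectrophoresis will move the cells off the edges and leave them along the middle of each strip, where the field is weak. They could sit unharmed at an amplitude that destroys cells being carried from edge to edge. Waiting longer might only kill them with heat.

So the valves stay open. I'll divide flow rate by channel cross-section to get speed, and divide the unwound channel length by speed to get transit time. After seeing intact cells exit unpowered, I'll apply the top amplitude, allow several transits, and compare the two ends. A pass requires cells arriving, none departing, none collecting inside, and their return after switch-off. I'll descend in 1 V steps, cooling between runs and discarding any that approach 50 °C.

Faster pumping should demand more voltage, so the new sheet will list a minimum for each speed, each verified by an effluent count.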